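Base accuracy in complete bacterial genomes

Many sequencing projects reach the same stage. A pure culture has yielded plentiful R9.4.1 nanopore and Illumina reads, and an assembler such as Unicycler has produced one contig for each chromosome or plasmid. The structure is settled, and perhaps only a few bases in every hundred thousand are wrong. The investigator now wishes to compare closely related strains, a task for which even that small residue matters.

Polish with medaka and then with NextPolish, even when the starting assembly is already accurate. Together they usually leave errors in the single digits, whereas NextPolish by itself leaves several times as many.

The route is counterintuitive because medaka initially turns tens of errors into thousands. Anyone who scores each stage separately will reject it. What matters, however, is whether the next stage can remove those errors. Medaka's mistakes are mainly indels in homopolymers, which are easy work for short reads. The mistakes it repairs are thought to sit in repeats and other places beyond their reach.

The procedure has four stages.

1. Start from a Unicycler or Flye assembly, as either ends up similarly accurate. Verify that short-read coverage is ample throughout, since thin coverage can erase the advantage.
2. Perform one medaka round with the model appropriate to the basecaller. Four preliminary Racon rounds offer a marginal improvement, but avoid Racon once medaka has run.
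3. Always continue to short-read polishing. A single NextPolish round often suffices, and four are a sound default. Four POLCA rounds are comparable. Where only substitutions matter, the gain is smaller, and Polypolish or POLCA may be the better finish. Do not rely on Pilon or ntEdit for this repair.
4. Compare end products made with and without medaka. Given a HiFi reference, mask sites having depth below 40, mapping quality below 40, or a second allele at least 40% as common as the first. Align with MUMmer and calculate, separately for substitutions and indels, the observed count × assembly length ÷ aligned length. Lacking a reference, review discordant sites in both read sets, particularly repeats and homopolymers.

Support for this procedure is limited to a narrow range of genomes and does not cover R10 chemistry or newer polishers. The fourth stage shows whether it holds for a particular dataset.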